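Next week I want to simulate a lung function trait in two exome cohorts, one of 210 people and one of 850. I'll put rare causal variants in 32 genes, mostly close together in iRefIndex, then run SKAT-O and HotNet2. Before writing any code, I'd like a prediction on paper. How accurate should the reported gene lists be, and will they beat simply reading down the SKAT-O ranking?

I should heat the genes with FDR < 0.5, falling back on the top 20 when fewer pass, using −log p for those and zero for the others. I'll usually need the fallback.

On that basis, I predict that about half the reported genes will be causal in my small cohort, and about nine in ten in the large one. That is optimistic, since it assumes I pick the best δ using the known answers. With 32 causal genes, I expect better precision than SKAT-O's top-ranked list, but no gain in sensitivity. Connectivity is probably what sorts the real genes from the nulls.

My prediction depends heavily on the input. If I insisted on FDR < 0.05, I'd slide toward single-gene sensitivity or have too few genes to run. If I heated 50 or 100, most reported genes would be wrong. A local FDR inflection would be unpredictable, usually missing a lot or admitting a lot of noise.

I'll code the 20-gene floor and write down 50% and 90% as my best-case forecasts.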